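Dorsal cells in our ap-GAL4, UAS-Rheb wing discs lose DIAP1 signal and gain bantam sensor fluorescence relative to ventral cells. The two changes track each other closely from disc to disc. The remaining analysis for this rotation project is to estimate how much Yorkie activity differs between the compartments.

We will base the estimate on dorsal-to-ventral ratios of fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer reporter, normalized to driver-only discs and validated by yki knockdown. Rheb hyperactivates TOR, which can lower both DIAP1 protein and bantam activity without detectably inhibiting Yorkie, so even their close agreement cannot supply the answer. Conflicting readouts will prompt chromatin immunoprecipitation for enhancer occupancy. Unless the reporters fall, we will report only the two decreases. Because evidence for Yorkie independence is limited, we will give confidence intervals for unchanged reporters.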